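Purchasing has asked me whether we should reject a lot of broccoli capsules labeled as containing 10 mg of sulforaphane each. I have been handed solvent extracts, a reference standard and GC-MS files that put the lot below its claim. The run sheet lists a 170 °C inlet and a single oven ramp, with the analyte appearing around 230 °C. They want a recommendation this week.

My recommendation depends on that concentration, and the elution temperature worries me. The mild inlet offers no protection during minutes in a hot column, where sulforaphane can become 3-butenyl isothiocyanate. I cannot assume standards and extracts lose equal shares.

I will open the standard's file and extract m/z 113 over the entire run. Checking the product's usual retention time would tell me only about the inlet. What I need to look for is a smear with the same spectrum just before sulforaphane.

Then I will rerun with the oven parked at 150 °C until the analyte clears. I see no reason to cool anything else, since 225 °C at a 20:1 split keeps inlet loss under 1% and a 290 °C transfer line should add nothing detectable.

There is no dependable figure for column loss, so I will compare internal standard ratios under both programs and recalibrate once the smear is absent.

Even a low result then would not alone disprove the label. I must ask whether the claim includes glucoraphanin or protein-bound sulforaphane, which this assay misses.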